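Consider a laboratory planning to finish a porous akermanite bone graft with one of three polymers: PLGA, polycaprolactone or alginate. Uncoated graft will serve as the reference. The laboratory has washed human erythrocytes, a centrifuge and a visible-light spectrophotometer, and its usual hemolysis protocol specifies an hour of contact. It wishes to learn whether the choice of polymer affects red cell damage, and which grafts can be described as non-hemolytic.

Both questions require measurements at 1 and 24 hours. An hour is too short to reveal the delayed lysis caused by akermanite, so very different grafts can give equally low values. After a day, the bare ceramic lyses about one cell in three and the PLGA-coated form about one in five, although the amounts may vary with loading. The other polymers must be judged from their own readings. Degradation rate and bioactivity are not substitutes, as a graft that scores higher on either can be less hemolytic.

**Incubation.** Assign three tubes per graft to each time. Place about 90 mg of graft in each and cover it with erythrocytes in sterile isotonic buffer. Keep graft mass, liquid volume and cell concentration uniform, and hold the tubes at 37 °C.

**Controls.** Prepare untreated cells, water-lysed cells and cell-free graft blanks separately for the two times. If the untreated cells show appreciable lysis, repeat the assay with a fresher supply.

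**Measurement.** Sediment the cells, transfer the supernatant and centrifuge it again to clear debris. Note the pH. Obtain A by subtracting absorbance at 700 nm from absorbance at 541 nm, then deducting the appropriate blank. With controls of the same age as the sample, calculate:

Hemolysis (%) = 100 × (A_sample − A_negative)/(A_positive − A_negative)

The conventional short-test limits are 2% or less for non-hemolytic material and more than 5% for hemolytic material.

**Hemoglobin recovery.** A graft that binds hemoglobin could appear better than it is. Incubate dilute lysate for 24 hours alone and with each graft. Accept the assay if the signals agree, and count intact cells if the graft reduces the signal. Where this check is impossible, report low readings as "little free hemoglobin detected".

**Interpretation.** State both percentages with their contact times. Compare the polymers, and select grafts for further testing, using the 24-hour values.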